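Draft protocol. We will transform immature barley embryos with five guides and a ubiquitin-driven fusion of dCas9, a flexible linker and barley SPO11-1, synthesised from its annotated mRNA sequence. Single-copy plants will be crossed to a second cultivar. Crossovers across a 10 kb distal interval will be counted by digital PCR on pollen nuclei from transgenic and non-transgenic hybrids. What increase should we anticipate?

Comments. Copying an annotated transcript assumes that the rest of the gene is dispensable. Yet intervening sequences sometimes sustain expression or permit alternative products, so a correctly encoded protein may not do the gene's work.

In rice, a dCas9-SPO11-1 cDNA fusion can fail to rescue a null mutant that the genomic fusion rescues. The mechanism is unsettled and findings vary among laboratories, so for barley this is only a suspicion. No increase can be promised, and a flat result might be mistaken for evidence that barley resists targeting. Over so short an interval, miscalled nuclei may also rival true recombinants and pull any ratio toward one. I suggest these changes:

1. Build the fusion from genomic barley SPO11-1, retaining its introns. Keep the synthetic version only if you test it alongside.
2. Introduce each construct, and dCas9 alone, into material segregating for a spo11-1 null. Score seed set in homozygous mutants, where an active fusion should restore fertility.
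3. Check anthers for intact fusion, since released SPO11-1 could also rescue.
4. Take a rescuing construct into hybrids, and type mixed pollen from the two cultivars in the same runs.
5. Subtract the mixture's recombinant rate from both hybrid rates before calculating the increase.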